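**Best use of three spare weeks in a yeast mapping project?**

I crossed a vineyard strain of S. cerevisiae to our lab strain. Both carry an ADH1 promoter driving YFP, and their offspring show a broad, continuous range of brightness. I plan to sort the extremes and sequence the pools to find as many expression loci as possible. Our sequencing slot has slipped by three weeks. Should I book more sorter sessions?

**Accepted answer:** Add two meioses before you sort anything. Isolate spores, mate them randomly in bulk, sporulate, and repeat, keeping the population large and unselected.

After just one meiosis, neighboring alleles that raise and lower YFP usually stay together and mask each other. More sorting mostly amplifies their net effect. Recombination separates them, giving more loci and tighter peaks, so repeat sorts only with leftover time.

Experience varies between labs, and your cross may not benefit. Sort some current offspring the same way and compare peak counts at matched false discovery rates.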